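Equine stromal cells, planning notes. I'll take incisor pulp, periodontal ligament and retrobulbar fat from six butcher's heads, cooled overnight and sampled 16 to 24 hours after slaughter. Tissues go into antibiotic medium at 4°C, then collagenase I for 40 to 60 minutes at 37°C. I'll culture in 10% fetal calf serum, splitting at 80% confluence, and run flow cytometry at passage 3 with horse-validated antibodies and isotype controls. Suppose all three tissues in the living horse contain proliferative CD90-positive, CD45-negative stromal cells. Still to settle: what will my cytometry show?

I'll follow one stromal cell from the moment the circulation stops. Within minutes its oxygen runs low and it turns to glycolysis. A horse's head cools slowly, so a cell behind the eye stays warm for hours, while one near an incisor chills sooner. Acid accumulates, but cooling steadily cuts its energy demand, and a quiescent connective tissue cell needs little to begin with.

Could that wait kill it? It will kill some neighbours, but to change my result it would have to eliminate nearly every cell capable of attaching and dividing. Fibroblast-like cells commonly survive a day in chilled tissue, so I expect at worst a lower yield and a slower start. Cold transport medium adds little stress. Rewarming and an hour or less in collagenase remove some more damaged cells, and the survivors then find plastic, oxygen and serum.

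If my cell comes from the periodontal ligament, it may arrive with oral bacteria or fungi. That could cost me individual cultures, but cleaning the teeth, avoiding the gingival margin and using antibiotics make losing all six unlikely.

Is it still the same cell when I measure it? By passage 3, its descendants have had weeks to recover and replace any surface proteins lost during digestion. Leukocytes have mostly been washed away or outgrown. Culture does select for adherent, dividing cells and can raise CD90 expression, so the percentages will differ from those in the horse, but that favours the phenotype I am looking for.

I expect all three tissues to give cultures that are predominantly CD90-positive, with CD45 at or near isotype background and some variation among horses and tissues. That will show that these stromal cells can be recovered and expanded 16 to 24 hours after slaughter, though it won't establish their original frequency or their multipotency.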